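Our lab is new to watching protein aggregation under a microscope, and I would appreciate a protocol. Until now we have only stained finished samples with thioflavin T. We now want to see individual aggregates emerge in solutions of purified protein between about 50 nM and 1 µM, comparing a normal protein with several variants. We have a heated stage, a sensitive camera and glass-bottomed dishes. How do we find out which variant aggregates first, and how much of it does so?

The biggest change is that your dye will now be present while aggregates form, when it can interfere. With dilute full-length p53, 10 µM thioflavin T (ThT) is enough to inhibit aggregation, yet 1 µM shows individual particles with no significant effect. Aim for the least dye you can detect them with. Neither your staining recipe nor a rule about molar excess tells you what is harmless.

1. Pass the dye stock through a filter and read its absorbance to get the true concentration. Begin with 1 µM in all samples.

2. Test that choice, as it comes from a single protein that forms mainly amorphous aggregates at pH 7.2 and 37°C. Find your lowest protein concentration that measurably aggregates and run it alongside 0, 0.5, 1, 5 and 10 µM ThT in separate reactions. Before the final comparison, raise them all to a common dye level, or stronger staining may hide weaker aggregation. Select the lowest dose that works for live viewing and leaves particle number, area and intensity like those grown without ThT.

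3. When particles look dim, work on the images first. Take the mean of about 50 frames at 50 ms each and find particles with a bandpass filter. Subtract background B from each pixel value I, divide by B, and add the results over the particle.

4. Run the reactions in the imaging dish, since pipetting loses sticky aggregates. Place drops of roughly 30 µL away from the walls, humidify and seal the dish, and save field positions to revisit.

5. Follow a trial run for as long as 72 hours before fixing your timetable. Your most dilute samples may need at least a day.

6. To learn how much has aggregated, subtract the measured soluble concentration from the initial one before calibrating fluorescence. Below the solubility limit, visible particles could be soluble oligomers and should not be fitted with mature aggregates.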